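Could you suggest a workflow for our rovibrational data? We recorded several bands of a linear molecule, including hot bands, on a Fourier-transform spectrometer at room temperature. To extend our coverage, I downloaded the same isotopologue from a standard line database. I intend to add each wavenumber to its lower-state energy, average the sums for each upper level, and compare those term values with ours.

Check the database's branch letters before you average anything. A record can have the right position, intensity and lower state but the wrong branch, which sends it to the wrong upper J. Its term value then sits about 2BJ from its group's true energy, where B is the rotational constant. With enough such records, even a median fails.

1. Use the reference codes to find the parent list, note which positions are purely calculated, and set aside incomplete assignments.
2. Put intensities on the same temperature and abundance basis. Match on exact lower state, position within 0.005 cm⁻¹ and intensity within a factor of two, ignoring branch, upper J and upper parity. Vary the tolerances to confirm unique, stable pairs.
3. Count agreeing, differently labelled and unmatched lines. Evidence for this fault is narrow, so your own count decides whether repair is needed.
4. For each conflict, find which allowed, trusted level with J′ = J″ − 1, J″ or J″ + 1 equals E″ + ν. Store the corrected branch and parity beside the originals.
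5. Group on those labels without a wavenumber cutoff, and average only empirical positions.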